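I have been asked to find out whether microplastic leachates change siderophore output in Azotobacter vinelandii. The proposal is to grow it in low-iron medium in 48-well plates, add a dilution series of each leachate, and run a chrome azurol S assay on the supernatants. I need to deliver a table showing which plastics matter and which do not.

The "do not" column will be the harder one to defend. I know that with a Pseudomonas aeruginosa strain, some plasticizers show nothing in King B microplates while lowering pyoverdine by around 20–80% at 1 mM in M9 succinate flasks. I have a different organism and undefined mixtures, so I take that as a prompt to test my negatives.

I will repeat them at the strongest leachate dose in shaken Erlenmeyers, with 10 mL in each 100 mL flask. I will keep a low-iron medium suited to Azotobacter, which is my own adaptation. One inoculum will supply triplicate flasks and wells, with plastic-free mock leachate as the control. I also need cell-free leachate blanks, in case something reacts with the dye or adds turbidity, and I will look at signal and growth separately before dividing them.

If flasks show decreases and wells reproduce all of them at about the same size, I can use plates from then on. If nothing responds anywhere, I have not validated the plates. I will budget for flasks now and give the table columns for dose, medium and vessel.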